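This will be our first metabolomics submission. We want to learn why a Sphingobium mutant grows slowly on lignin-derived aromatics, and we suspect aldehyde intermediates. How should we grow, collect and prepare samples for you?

Please send both cells and filtered medium from the mutant and its parent, with five independent cultures per condition. Aromatic aldehydes often leak out, so the medium may give the clearest answer.

Grow both strains in defined medium at 30 °C on a carbon source they use equally well. At mid-exponential phase, add 1 to 2 mM of one problem aromatic. Sample just beforehand, at about 30 minutes, and when the parent has used half of it. Include uninoculated medium with substrate and an extraction blank.

For cells, vacuum filter about 5 mL at OD 0.5 and plunge the filter into 1.5 mL of 40:40:20 acetonitrile, methanol and water at −20 °C, ideally within 30 seconds. Pelleting live cells is slow enough to change their metabolites. Extract for 20 minutes, spin cold and keep the liquid. For medium, filter 1 mL and freeze it immediately. Store everything at −80 °C and ship on dry ice with ODs, volumes, your substrate and a list of suspected intermediates.

Aldehydes are easily lost, so avoid Tris and don't dry the extracts. Reserve an aliquot for DNPH derivatization, and agree that step with us before harvesting, as it works best on fresh samples. A pilot with one culture of each strain is worthwhile to confirm the timing before you prepare the full set.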